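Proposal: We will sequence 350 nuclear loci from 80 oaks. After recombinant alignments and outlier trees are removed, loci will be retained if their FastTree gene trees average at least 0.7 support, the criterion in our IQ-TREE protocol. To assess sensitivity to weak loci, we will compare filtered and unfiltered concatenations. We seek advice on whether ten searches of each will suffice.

Review: Before counting searches, note that the pass mark is borrowed from a different measuring tool. If the new tool reads high, the old mark rejects very little.

FastTree's supports do run far above IQ-TREE's in closely related bacteria, probably through poorer model fit, so that 0.7 keeps nearly everything instead of roughly half. For oaks this is only a suspicion. If it holds, your two matrices will be almost identical, and you would report robustness to weak loci without having removed them, however many searches you ran.

The cutoff should stay with its program. Please score loci in IQ-TREE with `-m MFP -fast -alrt 1000`, dividing the means by 100. If FastTree is essential, run about 50 loci through both, choose the cutoff that best reproduces IQ-TREE's decisions, and verify it on others, since this calibration is untested. Report the retained fraction beside the tree comparison.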